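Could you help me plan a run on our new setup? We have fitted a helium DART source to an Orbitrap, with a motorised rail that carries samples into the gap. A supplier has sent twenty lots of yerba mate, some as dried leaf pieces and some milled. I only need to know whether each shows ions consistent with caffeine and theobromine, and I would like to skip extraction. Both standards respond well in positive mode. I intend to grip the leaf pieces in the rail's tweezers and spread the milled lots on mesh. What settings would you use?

Change the mounting first, and put both kinds of sample inside folded filter paper. The gas will blow milled leaf off an open mesh, and the pieces in tweezers are a risk too, because dried leaf scorches and sheds fragments. Whatever lodges in the interface can keep releasing caffeine, making later lots look positive. This happens ahead of the analyser, so an Orbitrap is just as exposed. Paper holds back the solids while desorbed compounds pass through its pores.

1. With gloves on, fold a 7 cm disc of qualitative cellulose filter paper (80 g/m²) in half twice and open it into a cone.
2. Put 10 mg of one lot in the tip. Clamp it shut by pressure, with no glue or staples.
3. Set the source outlet 3 cm from the inlet. Park the rail with the loaded tip on the central gas axis and the holder outside the stream. Fit a height stop so that every cone sits alike.
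4. Start in positive mode with helium at 3 L/min and 350 °C, the grid at 50 V and a 30 s exposure.
5. Record an empty cone at each setting you use. Background near m/z 114.091, 149.023 and 279.159 is common.
6. Run one lot in triplicate, adjusting height and temperature until the weaker target consistently exceeds a signal-to-noise ratio of 3. Stay within 400 °C and one minute.
7. Give each lot a fresh cone. After strong samples, repeat the blank, look for particles at the interface and check for scorching.

You may lose up to about two thirds of the signal-to-noise, especially on minor ions, so watch the theobromine. Experience with this mounting across instruments and holders is thin, and your triplicates and blanks will show whether it works on the rail. For amounts or trace levels, extract and use LC-MS/MS.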